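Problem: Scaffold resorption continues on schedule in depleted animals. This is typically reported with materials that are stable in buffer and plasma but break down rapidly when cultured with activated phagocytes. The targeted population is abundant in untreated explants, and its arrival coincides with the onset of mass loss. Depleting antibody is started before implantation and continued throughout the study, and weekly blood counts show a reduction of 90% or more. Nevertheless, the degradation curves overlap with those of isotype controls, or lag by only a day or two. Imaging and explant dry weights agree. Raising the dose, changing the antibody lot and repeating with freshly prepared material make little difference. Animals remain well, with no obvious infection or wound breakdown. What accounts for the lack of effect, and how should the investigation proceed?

The likeliest explanation is that the targeted cells still reach the scaffold. Blood counts can fall by 90% while an implant concentrates the survivors and newly released cells, and a small fraction of the normal infiltrate may be enough for full-speed resorption. Their role therefore remains unresolved. Counts may also overstate depletion if the injected antibody masks the staining epitope, or if weekly sampling misses a rebound.

Examine the explants first, starting with any stored sections. Then compare depleted and isotype animals just before mass loss begins and during its steepest phase, using four or five per group at each time and sampling just before a dose. Measure absolute cell numbers with markers independent of the depleting antibody. Include histology, since digestion misses adherent and giant cells. If even a few target cells persist, change the method instead of raising the dose again. Options include CCR2 deficiency for monocyte recruitment, CXCR2 inhibition for neutrophils, or local clodronate liposomes for macrophages, each verified at the implant.

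Since these also leave survivors, target the chemistry before crediting other cells. Screen protease, esterase and oxidant inhibitors on fresh explants, then confirm the strongest effect in vivo by local delivery or an appropriate knockout. For oxidants, compare gp91phox-deficient mice, which lack the phagocyte oxidative burst, with controls matched for sex and background. Also test whether resorption stalls after irradiation and stem cell transplantation, then resumes as the cells return. A hydrolytically degrading control material should be unaffected. Both approaches affect several lineages, so singling one out requires lineage-restricted deletion or rescue with normal cells.

If the target really is absent throughout, another phagocyte may be doing the work, either by compensating or because it was responsible all along. Arrival at the onset of mass loss does not establish cause. Stain for neutrophils, macrophages and giant cells at the eroding edge, test the candidates on scaffold in culture, and compare single with combined depletion. Protection only with combined depletion suggests redundancy, though these animals need closer monitoring for infection.

Less likely, fibroblasts or soluble enzymes in wound fluid are responsible, which stability in plasma does not exclude. Implant the material in a chamber with 0.45 micron membranes, alongside a perforated chamber that admits cells. Continued loss in the closed chamber implicates soluble factors, while protection indicates a need for close cell contact.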